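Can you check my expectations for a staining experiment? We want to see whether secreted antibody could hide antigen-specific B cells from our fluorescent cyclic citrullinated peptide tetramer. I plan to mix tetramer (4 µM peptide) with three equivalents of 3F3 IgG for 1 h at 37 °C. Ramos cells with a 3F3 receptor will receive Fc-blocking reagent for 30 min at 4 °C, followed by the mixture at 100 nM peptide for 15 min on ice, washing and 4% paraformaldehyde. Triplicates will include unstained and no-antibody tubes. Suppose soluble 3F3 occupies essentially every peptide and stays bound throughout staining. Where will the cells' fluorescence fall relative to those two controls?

The tetramer labels these cells when its peptides bind their surface 3F3 receptors. Soluble 3F3 recognizes the same epitope, so a peptide it already occupies is unavailable to the receptor. With essentially every peptide covered throughout staining, the tetramer has no specific attachment point and is removed in the wash.

Could the antibody-coated tetramers stick through their Fc regions instead and look like surviving receptor binding? That would require substantial unblocked Fc receptor or unusually sticky complexes. Ramos cells have little Fc-binding capacity compared with monocytes, and you are blocking it, staining briefly on ice and washing before fixation. Any remaining attachment should be small beside the signal from an abundant, cognate B-cell receptor.

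Expect fluorescence at or slightly above the unstained control, and far below the no-antibody control, with the whole population shifting down. That would show that secreted antibody can hide antigen-specific cells from your tetramer when it saturates the peptides, even though the cells' receptors remain intact.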